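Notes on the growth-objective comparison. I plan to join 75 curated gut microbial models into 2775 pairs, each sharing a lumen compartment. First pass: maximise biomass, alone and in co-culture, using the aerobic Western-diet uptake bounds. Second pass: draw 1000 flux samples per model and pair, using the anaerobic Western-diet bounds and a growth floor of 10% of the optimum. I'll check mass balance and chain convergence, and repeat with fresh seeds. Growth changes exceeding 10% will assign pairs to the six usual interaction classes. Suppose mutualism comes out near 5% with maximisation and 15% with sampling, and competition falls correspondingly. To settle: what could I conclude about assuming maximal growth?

The two passes differ in oxygen supply as well as in method. Could that account for ten percentage points, or about 280 pairs? It plausibly could. With oxygen, models able to respire can oxidise substrates more fully and grow well alone. Without it, they release more fermentation products and can become more dependent on partners. That could shift pairs from competition towards mutualism, the very direction supposed here. Growth alone also changes, moving the baseline for every affected 10% call.

Mass balance, convergence and fresh seeds establish that each calculation is sound and repeatable, but every repeat carries the same oxygen difference.

The cheapest fix is to rerun maximisation, alone and in pairs, with exactly the anaerobic bounds used for sampling. Mutualism near 15% would point to oxygen, whereas mutualism staying near 5% would point to the method. Adding aerobic sampling would show whether the method's effect depends on oxygen.

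As planned, the comparison cannot tell me whether assuming maximal growth underestimates mutualism. I need matched bounds first.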